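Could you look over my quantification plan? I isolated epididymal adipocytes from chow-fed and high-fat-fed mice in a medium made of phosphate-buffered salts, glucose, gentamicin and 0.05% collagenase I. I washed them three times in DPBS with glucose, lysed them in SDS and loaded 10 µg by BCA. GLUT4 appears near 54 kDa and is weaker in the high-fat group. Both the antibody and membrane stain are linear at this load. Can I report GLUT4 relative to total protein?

Yes, go ahead. That ratio becomes misleading when adipocytes are isolated in BSA, which persists through washing, gets counted as cellular protein and can attract antibody just above GLUT4. Your digestion medium and washes contained no BSA, so there was none to carry over, and you need no further cleanup.

Subtract background, divide each GLUT4 band by its lane's total protein signal, and compare the diets with each mouse as one replicate. Since you have established linearity, read a lower ratio as less GLUT4 per unit of adipocyte protein.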